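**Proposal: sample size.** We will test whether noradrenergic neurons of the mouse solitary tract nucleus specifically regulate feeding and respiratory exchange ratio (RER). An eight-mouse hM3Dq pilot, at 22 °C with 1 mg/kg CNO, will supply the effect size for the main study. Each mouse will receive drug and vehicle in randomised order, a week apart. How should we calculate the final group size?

**Review.** Carryover is the standard concern with crossovers, but a week is ample for CNO to clear.

My concern is that the effect size comes from one powerful stimulus. Such stimuli can add an organism-wide response to the specific one, and a study powered on their sum may be too small to detect the part of interest.

In nearby BDNF neurons, 1 mg/kg brings cooling and reduced energy expenditure, probably reflecting torpor, which can exaggerate falls in intake and RER. Your cells may differ, but if they behave similarly, the pilot will recommend too few mice.

Settle the dose before the number. Expand the pilot to vehicle, 0.03, 0.1, 0.3 and 1 mg/kg, with hourly expenditure and temperatures at baseline, 2 hours and 24 hours. Identify the lowest effective dose that disturbs neither measure, which is about 0.03 mg/kg for BDNF cells but must be established for yours. Calculate group size from the effect and variance at that dose, and use the same dose in the main study.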